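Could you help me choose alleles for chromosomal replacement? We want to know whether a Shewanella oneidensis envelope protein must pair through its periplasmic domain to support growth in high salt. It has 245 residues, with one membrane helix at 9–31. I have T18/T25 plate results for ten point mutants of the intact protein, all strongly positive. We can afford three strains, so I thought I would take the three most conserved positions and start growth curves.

First, rescreen with the anchor removed. Clone roughly residues 30–245 behind both tags, without a signal peptide, so the domain remains cytoplasmic. Your intact fusions can report strong pairing even for weakened mutants, and conservation cannot tell you which those are.

Require a robust wild-type signal over empty vectors, then test each mutation against itself. Choose two alleles that lose signal while remaining stable on immunoblots, plus one unaffected allele. This strategy is not widely tested, so confirm your choices by full-length crosslinking. Use crosslinking outright if the wild-type domain is negative or needs periplasmic disulfides or cofactors.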